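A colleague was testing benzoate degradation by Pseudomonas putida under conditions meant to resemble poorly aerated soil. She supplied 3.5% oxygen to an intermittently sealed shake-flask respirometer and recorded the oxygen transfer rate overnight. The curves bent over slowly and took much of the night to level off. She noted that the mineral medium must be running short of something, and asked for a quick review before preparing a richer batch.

The bend alone does not justify changing the medium. Sharp corners are normal in air, but with this feed, expect oxygen limitation to develop through a shoulder lasting hours. Headspace oxygen falls appreciably while the valves are shut, and also as respiration builds, reducing the driving force for transfer. That is a likely contributor, though not a proven cause.

She should look for both declines in the raw oxygen signal, then vary filling volume and the suspected nutrient separately. Earlier bends and lower plateaus in fuller flasks, unchanged by supplementation, would support oxygen limitation.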